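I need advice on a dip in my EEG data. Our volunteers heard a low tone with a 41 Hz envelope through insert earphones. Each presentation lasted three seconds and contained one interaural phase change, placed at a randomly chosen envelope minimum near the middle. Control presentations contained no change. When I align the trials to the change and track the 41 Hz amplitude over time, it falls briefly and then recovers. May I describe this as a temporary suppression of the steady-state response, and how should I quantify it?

Yes, that is the standard interpretation, and it fits your design. The detail I looked for was how often the phase changes. A regular train of changes locked to the envelope produces a series of spectral harmonics, one of which shares the envelope's frequency. The peak near 40 Hz can then come out larger, even though you might expect suppression. Your presentations each contain a single change, so that harmonic series never forms, and you have no reason to move to a faster envelope.

To quantify the dip, reject contaminated trials and average the remaining waveforms, aligned to the change. Align the controls to envelope minima at matching times. Extract the 41 Hz amplitude over time with identical filter settings for both averages. Choose a baseline after the response has built up but safely before the change, and express the later amplitude relative to it. Then compare conditions within volunteers, using a window chosen independently of the observed dip.

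Report the depth and recovery time along with your filter settings, since narrow filters smear brief events.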